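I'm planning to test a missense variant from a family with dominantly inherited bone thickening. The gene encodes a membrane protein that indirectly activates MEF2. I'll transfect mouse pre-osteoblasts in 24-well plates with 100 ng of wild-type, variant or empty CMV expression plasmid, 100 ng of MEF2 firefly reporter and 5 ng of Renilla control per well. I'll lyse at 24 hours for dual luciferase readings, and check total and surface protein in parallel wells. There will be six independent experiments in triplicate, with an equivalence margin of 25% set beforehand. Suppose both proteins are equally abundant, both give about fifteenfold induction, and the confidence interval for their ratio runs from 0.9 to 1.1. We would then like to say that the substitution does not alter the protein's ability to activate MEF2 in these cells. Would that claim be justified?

An interval of 0.9 to 1.1 from six independent experiments sits well inside your margin, so noise is not hiding a large difference in light output. Equal total and surface protein also makes it unlikely that a more active variant is being offset by poorer expression or delivery. Renilla could distort the ratio if the proteins affected its promoter differently, but that effect would have to cancel a real difference almost exactly.

The firefly signal, though, is several steps removed from your protein. It reflects luciferase accumulated after a signal has passed through the cell's own intermediates and its limited supply of MEF2. If any of those steps is running at capacity, a stronger input produces no more light. Is fifteenfold simply the most this pathway can give? Nothing in the design tells you. You have one dose, driven by a strong promoter, and each transfected cell may carry far more protein than it needs for a full response. The empty vector shows that the reporter can rise, but not that it could rise further.

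Suppose the variant is three times as active per molecule, and wild type already saturates the pathway at 10 ng. At 100 ng, both would give fifteenfold induction, with matching blots and a tight interval around one. A variant with half the normal activity would look the same, and more repeats would only narrow that interval. This matters for your family, because dominant bone thickening could plausibly come from altered signalling strength at the modest expression of a single allele.

I can't tell whether your assay is saturated, but it is plausible enough that I would not make the claim yet. Titrate both plasmids from about 0.3 to 100 ng, keeping total DNA constant with empty vector, and compare induction against measured protein where the wild-type response is still climbing. If your margin holds there, the claim is justified. Until then, you can say only that the two constructs give equivalent induction at 100 ng.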